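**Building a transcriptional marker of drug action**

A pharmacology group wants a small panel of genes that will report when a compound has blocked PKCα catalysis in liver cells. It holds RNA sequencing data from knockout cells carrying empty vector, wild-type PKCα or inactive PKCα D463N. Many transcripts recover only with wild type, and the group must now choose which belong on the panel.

Such data arise when cells respond to everything a substitution changes, including conformation and partner binding. Although primed, D463N has less than a thousandth of normal ATP affinity and departs from wild-type regulation. D463H also lacks activity, but keeps about a hundredth of the affinity and can amplify wild-type transcriptional effects. A panel chosen from D463N alone may therefore contain genes that never needed catalysis.

Select the genes in four steps.

1. Repeat the profiling with D463H included. Match protein levels, since a shortage of D463N can itself weaken responses.
2. Determine ATP and ADP affinities by titration, and compare turnover after activation. Give greatest weight to the mutant regulated most like wild type.
3. Set aside genes restored by either mutant. Retest those that overshoot with D463H at endogenous expression, because this allele may bypass normal control.
4. Retain genes that neither restores, and corroborate them by acute inhibition, remembering that ATP-competitive compounds also change conformation.

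The cellular distinction rests mainly on overexpression in one glioma line, and reports elsewhere are mixed. Confirm it in liver cells before fixing the panel.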